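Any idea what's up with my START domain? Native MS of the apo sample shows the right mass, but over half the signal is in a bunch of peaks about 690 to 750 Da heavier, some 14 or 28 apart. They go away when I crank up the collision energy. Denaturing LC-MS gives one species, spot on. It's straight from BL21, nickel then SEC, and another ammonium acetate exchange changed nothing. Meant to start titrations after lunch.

That looks like co-purified E. coli phospholipid in the pocket, probably PE and PG. The masses fit, the spacings reflect chain length and cyclopropanation, and buffer exchange won't remove buried lipid. I'd postpone titrating, since you'd be measuring displacement.

1. Today, isolate the adduct and release the lipid in negative mode, or analyse a chloroform/methanol extract.
2. Try stripping an aliquot with Lipidex 1000 for an hour at 37 °C, if the protein tolerates it.
3. Failing that, rebind tagged protein to nickel, wash with 1% CHAPS, rinse extensively and repeat SEC. Refolding from guanidine is the fallback.
4. Recheck native MS for an empty pocket and the same narrow charge distribution.

Keep some untreated protein, as the bound lipids hint at its specificity.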